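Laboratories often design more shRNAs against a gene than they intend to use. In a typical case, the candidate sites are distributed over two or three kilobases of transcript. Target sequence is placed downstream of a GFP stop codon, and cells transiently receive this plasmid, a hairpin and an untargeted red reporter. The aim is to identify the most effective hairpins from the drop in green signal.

**1. What is the usual design, and what is wrong with it?**

Most people test every candidate on one full-length reporter. However, inserts of 1.5–3 kb can understate silencing, and more fluorescence tends to survive when the site lies far from GFP. Good candidates may lose because of where they bind in the construct.

**2. What should replace it?**

Build separate, overlapping, sense-oriented reporters holding about 400–650 bp each, and match every hairpin to the one containing its site. Include empty-vector and non-targeting controls per reporter. At 48 hours, take percentage positive times geometric mean for each colour. Knockdown is 100 × [1 − (G/G₀)/(R/R₀)], comparing green and red with that reporter's empty-vector values. Prefer results above about 75% with little change in red.

**3. How far can the new ranking be trusted?**

Support comes from a narrow range of conditions, so look for a remaining distance trend and for disagreement across overlaps. Retest doubtful sites nearer GFP and validate winners on the natural transcript, where distal sites are not necessarily worse.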